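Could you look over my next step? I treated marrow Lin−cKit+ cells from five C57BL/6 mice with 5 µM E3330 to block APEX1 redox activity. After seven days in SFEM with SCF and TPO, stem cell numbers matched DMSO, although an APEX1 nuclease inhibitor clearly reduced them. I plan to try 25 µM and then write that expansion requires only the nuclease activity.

Your negative result comes entirely from SFEM, which contains albumin. Cells differentiate quickly there and secrete inflammatory cytokines. APEX1 redox activity supports interferon-response gene expression, so those cytokines may cover for its loss, even at 25 µM.

Spend the next mice on a medium comparison.

1. Run DMSO, E3330 and the nuclease inhibitor on every donor, in both SFEM and low-inflammation polyvinyl alcohol (PVA) medium. Make the latter from F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Renew two-thirds of the medium, including drug, every two to three days.
3. Count Lin−Sca-1+cKit+CD150+CD48− cells per well on days 3 and 7, and divide by the matching DMSO count. Compare the log ratios between media with a paired test.
4. Confirm with 2 µM APX2009.

Expect to lose roughly half the week's yield in PVA. Cytokine compensation remains unproven, since albumin might also bind the drug, so measure free E3330 or target engagement before explaining any difference.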